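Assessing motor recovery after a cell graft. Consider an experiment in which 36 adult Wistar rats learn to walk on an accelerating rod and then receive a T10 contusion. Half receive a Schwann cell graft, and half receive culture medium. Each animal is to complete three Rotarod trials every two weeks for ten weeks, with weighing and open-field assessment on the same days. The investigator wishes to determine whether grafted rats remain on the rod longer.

Conventional scoring awards 0 s to every animal that comes off immediately, and so merges inability with refusal. A third to a half of trained rats may decline the task after contusion, although rates may vary among laboratories. When a proportion p declines independently of ability, the graft effect falls to (1 − p) times its true size, and the false zeros add variability. Discarding every zero is also biased, because it excludes real failures.

The remedy is to classify each placement before recording its duration, using a prespecified scheme applied by a blinded observer.

- A rat that grasps with its forepaws, strives to stay on and later falls receives its latency.
- A rat that grasps and strives but cannot bear its weight receives 0 s.
- A rat that makes no such effort is examined for pain, illness and grip, rested, and retried twice. Persistent refusal is recorded as missing.

Calculate session means from the first two categories. Report refusal frequencies for each group and week, and state whether substituting zeros alters the conclusion.

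The scheme requires intact forelimbs and is unsuitable for cervical lesions. It has not been validated or shown to reveal a treatment effect, so verify the classifications through independent, blinded video review.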